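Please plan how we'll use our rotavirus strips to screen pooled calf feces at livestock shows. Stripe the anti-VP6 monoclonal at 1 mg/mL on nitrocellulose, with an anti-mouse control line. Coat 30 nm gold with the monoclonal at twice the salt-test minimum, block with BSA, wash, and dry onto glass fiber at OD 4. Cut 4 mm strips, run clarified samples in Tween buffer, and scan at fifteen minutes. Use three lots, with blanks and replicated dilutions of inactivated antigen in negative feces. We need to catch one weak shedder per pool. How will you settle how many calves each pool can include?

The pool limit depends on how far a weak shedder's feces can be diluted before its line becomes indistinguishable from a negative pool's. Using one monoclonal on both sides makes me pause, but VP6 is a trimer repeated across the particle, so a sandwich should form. Will enough of those sites still be free when a weak sample reaches the line? The gold meets the antigen first and competes for the same epitope, so plentiful detector could cover scarce antigen and carry it past. Three lots of one recipe would share that loss. Where the optimum lies cannot be reasoned out. Limited experimental evidence on same-antibody strips suggests that some improve with much less conjugate, despite repeated epitopes, while other labs' strips improve with more.

I'll therefore cross loadings of 0.5, 1, 2 and 3 times the salt-test minimum with OD 0.5, 1, 2, 4 and 8 at fixed volume, running weak fecal positives and blanks in duplicate. A line that fades as detector rises would suggest masking. I'll make the three lots at the strongest stable condition with clean blanks, then mix natural weak positives with varied negative calves in pools of 2, 4, 8 and 16. We'll use the largest size detected at least 95% of the time.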